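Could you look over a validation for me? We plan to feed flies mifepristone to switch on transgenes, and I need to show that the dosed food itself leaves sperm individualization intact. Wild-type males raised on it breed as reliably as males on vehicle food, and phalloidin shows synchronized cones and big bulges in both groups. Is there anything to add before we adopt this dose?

Yes, add transmission electron microscopy. Your readouts can stay reassuring with roughly half the cysts failing, because the remainder provide sperm and cones can migrate without sealing off spermatids. This is known from limited genetic evidence, so your drug needs its own check.

Start by writing down the largest increase in defects you would tolerate. Then section testes from several treated and vehicle-fed males at two to four days of age. Restrict scoring to central cysts with differentiated mitochondrial derivatives and a darkened major one, as earlier stages are normally unseparated. The vehicle group will reveal how often unfinished cysts meet those criteria.

For each cyst, note whether all 64 spermatids are individually enclosed. In a separate column, note retained fingers of cytoplasm, which can persist despite enclosure. Compare both defective fractions per male, and adopt the dose only if both stay within your tolerance.

Size the sample using 3/n, the approximate 95% upper limit after n independent cysts without a failure. Thirty only gets you to 10%, and cysts from one male are not fully independent.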